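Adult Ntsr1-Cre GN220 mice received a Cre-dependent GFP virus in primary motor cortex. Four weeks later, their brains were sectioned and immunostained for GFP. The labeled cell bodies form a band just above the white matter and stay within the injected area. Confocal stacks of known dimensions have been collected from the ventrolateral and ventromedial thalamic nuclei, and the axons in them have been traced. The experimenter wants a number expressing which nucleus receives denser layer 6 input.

Begin with what produces the signal. An axon is fluorescent because its parent cell both took up virus and expressed Cre. The identity of those cells becomes doubtful when a line is carried into medial prefrontal cortex, where Ntsr1-Cre results vary between labs and can include accumbens-projecting layer 5a cells. Work there calls for checking the founder line, the layers, and both accumbens and thalamus.

These injections are in primary motor cortex, where the line's layer 6 corticothalamic identity is established, and the deep band agrees with it. The ordinary calculation therefore applies.

Traced length L grows with sampled volume V, so define density as D = L/V. Density also grows roughly in proportion to the number of labeled neurons, N. Write D = N × a, where a is the average density contributed by one neuron. Both nuclei in one mouse share the same N, so:

D(ventrolateral)/D(ventromedial) = a(ventrolateral)/a(ventromedial).

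Compute this ratio for each mouse and summarize across mice. Values above one indicate denser input to the ventrolateral nucleus from the labeled layer 6 cells.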